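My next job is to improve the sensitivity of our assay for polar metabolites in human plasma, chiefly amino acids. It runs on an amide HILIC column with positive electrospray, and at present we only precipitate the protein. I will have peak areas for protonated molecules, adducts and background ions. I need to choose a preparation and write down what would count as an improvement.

Sodium leaves the column as a band that suppresses ionization, and even sodium adducts can grow when it is removed. After cation-exchange cleanup, the sodium cluster peak drops more than tenfold, yet most amino acids eluting after sodium show larger [M+2Na−H]⁺ areas. Relief from suppression is the likely reason. So I must not write "all sodium adducts decrease" as my criterion, because a working cleanup would fail it. Early eluters such as leucine and phenylalanine do lose adduct signal, so I expect a mixed picture.

I will pass the precipitation supernatant through Oasis MCX, combine the flow-through with both weakly ammoniacal eluates, dry them and reconstitute. Most protonated signals should rise, some by about two- to sixfold, mainly near the sodium and potassium bands. Arginine may halve, so if we need it, I will measure it after precipitation alone.

My criteria will be a smaller cluster band at m/z 226.95 and gains in the targets' absolute areas, with [M+H]⁺ and [M+2Na−H]⁺ listed separately. When those are met, the cleanup stays, however much the late adducts grow.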